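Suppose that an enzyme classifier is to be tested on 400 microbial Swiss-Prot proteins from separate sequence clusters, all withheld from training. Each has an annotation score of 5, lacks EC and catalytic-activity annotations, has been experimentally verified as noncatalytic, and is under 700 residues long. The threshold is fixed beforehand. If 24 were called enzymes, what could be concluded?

Begin by asking how the negatives earned their label, since empty fields appear among the criteria. When a database's silence is the only evidence, some supposed negatives are really positive, and correct calls on them swell the error count. Swiss-Prot entries are open to this even at the top annotation score, because catalysis may be mentioned only in a name, family or Gene Ontology term.

These 400 labels, however, also rest on experiment. Nothing is being inferred from the empty fields, and grading the proteins by their other annotations is unnecessary.

The ordinary reading therefore holds. The 24 calls would be model errors, giving a false-positive rate of 24/400, or 6%. Report it for nonenzymes of this kind, with a 95% confidence interval of about 4 to 9%.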